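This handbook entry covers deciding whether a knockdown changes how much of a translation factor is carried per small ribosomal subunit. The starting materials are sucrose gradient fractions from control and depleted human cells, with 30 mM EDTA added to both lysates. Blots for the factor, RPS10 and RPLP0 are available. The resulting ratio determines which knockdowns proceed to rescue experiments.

1. Locate 18S and 28S rRNA in every gradient first. EDTA apparently sends nearly all RPS10 to the top and frees some RPLP0, so their bands can misplace the subunits.
2. Divide factor signal within the 18S peak by 18S signal there, correcting both for loading. An RPS10 denominator could be almost zero.
3. Compare complete blots with the RNA before adopting any protein reference, because retention is poorly documented across conditions.
4. Report the ratio as binding that survives EDTA, since the factor may also detach.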